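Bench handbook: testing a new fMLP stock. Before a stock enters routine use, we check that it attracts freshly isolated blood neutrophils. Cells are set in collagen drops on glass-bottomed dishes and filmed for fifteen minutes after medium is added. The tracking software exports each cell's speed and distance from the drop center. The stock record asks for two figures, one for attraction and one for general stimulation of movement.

1. Prepare drops with fMLP outside only, inside only, on both sides, and nowhere, because each answers a different question.
2. Record attraction as outward velocity with fMLP outside minus that without fMLP, which should be near zero. Subtracting both-sides drops could cancel true attraction, since collagen might bind peptide and create a gradient.
3. Confirm that inside-only cells head inward, showing that direction follows fMLP.
4. Record stimulation as both-sides speed minus untreated speed.
5. Log any both-sides drift, because this effect is sparsely documented and its cause unproven.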